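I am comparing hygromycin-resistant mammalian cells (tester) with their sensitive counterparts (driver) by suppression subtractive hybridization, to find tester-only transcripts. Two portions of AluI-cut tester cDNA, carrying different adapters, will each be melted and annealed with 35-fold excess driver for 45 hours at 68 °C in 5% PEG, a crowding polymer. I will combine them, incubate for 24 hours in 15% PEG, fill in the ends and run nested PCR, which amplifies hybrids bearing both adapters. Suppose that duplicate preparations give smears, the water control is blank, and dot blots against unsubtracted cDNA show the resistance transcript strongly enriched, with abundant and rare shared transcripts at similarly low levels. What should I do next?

The dot blots speak to both jobs this subtraction has to do. Enrichment of the resistance transcript shows that a tester-only sequence survives, while similarly low levels of abundant and rare shared transcripts show that common sequences have been depleted and evened out.

We might wonder whether PEG upsets that balance. Crowding raises effective DNA concentration and speeds annealing, so a long first incubation could drive tester-only strands into duplexes carrying a single adapter type, which amplify poorly. However, annealing is second order and slows as strands are used up, leaving a single-stranded remainder. Raising PEG to 15% then helps those scarce strands find partners from the other portion. Had the first step gone too far, we would not expect strong recovery of the resistance transcript.

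The 35-fold driver excess could also let shared sequences through, since some tester strands inevitably escape capture. But leakage serious enough to swamp the library should show up as persistent abundant transcripts, and those are low. AluI raises a different question, because its four-base site gives fragments averaging a few hundred bases, and the shortest may be lost. Most transcripts yield several fragments, though, and we need only one to identify each. That limits any claim to completeness without undermining discovery.

Finally, nested PCR can amplify contaminants or a few chance molecules. Reagent contamination should appear in the water control, and a severe bottleneck would tend to give a few bands that differ between preparations. We instead have a blank control and two smears. Smears alone would prove little, but together with the blots they fit a complex, successfully subtracted pool.

We can be fairly confident that the subtraction worked, and should go ahead with the usual next stage. That means cloning the nested PCR products, screening the clones against tester and driver cDNA, and sequencing those that are differential to identify the tester-only transcripts. Nothing in these results calls for repeating or redesigning the hybridizations.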